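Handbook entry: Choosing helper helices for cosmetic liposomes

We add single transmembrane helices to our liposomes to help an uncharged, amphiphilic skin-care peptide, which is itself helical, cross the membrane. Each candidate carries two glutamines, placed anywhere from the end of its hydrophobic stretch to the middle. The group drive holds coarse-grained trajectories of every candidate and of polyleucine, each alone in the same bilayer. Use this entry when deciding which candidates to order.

1. Average the number of lipid tail beads within 2.0 nm of the helix laterally and 0.5 nm of the midplane vertically. Central polar residues ease crossing by depleting these tails without admitting water.
2. Count water likewise, using 2.5 nm laterally and 2.0 nm vertically. Hydration peaks at intermediate residue depths, so alone it misranks candidates.
3. Rank by tails lost relative to polyleucine, letting water settle close calls. If replica errors hide the differences, favor deeper residues.
4. Verify the shortlist with free-energy calculations, because results vary between laboratories.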